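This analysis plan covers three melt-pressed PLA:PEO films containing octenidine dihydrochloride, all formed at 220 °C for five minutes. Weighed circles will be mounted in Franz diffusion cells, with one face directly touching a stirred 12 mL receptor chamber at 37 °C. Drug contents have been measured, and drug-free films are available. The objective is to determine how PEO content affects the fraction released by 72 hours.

The receptor fluid will be chosen using drug that has undergone the pressing cycle. Such heating can leave octenidine antimicrobial yet sparingly water-soluble, so a water-filled chamber could saturate early and make different films appear equivalent.

The starting fluid will be 2 wt% Tween 20. The heated powder's solubility in it, S, will be measured at 37 °C. Each circle's drug content, M, must satisfy 12 mL ≥ 3M/S, and larger chambers will be used otherwise. Because evidence for the solubility change is sparse, heated and unheated powder will also be compared in water.

Samples will be replaced with warm fluid and read at 280 nm against matched standards and blank films. The released fraction will be (CₙV + vΣCᵢ)/M, where Cₙ is the latest concentration, V the chamber volume, v the sample volume and ΣCᵢ the sum of previous concentrations.

The primary comparison will use Tween and will be reported as releasable drug, since it probably exceeds wound delivery. Parallel cells will contain water or simulated wound fluid, and spent films will be extracted to complete the mass balance.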